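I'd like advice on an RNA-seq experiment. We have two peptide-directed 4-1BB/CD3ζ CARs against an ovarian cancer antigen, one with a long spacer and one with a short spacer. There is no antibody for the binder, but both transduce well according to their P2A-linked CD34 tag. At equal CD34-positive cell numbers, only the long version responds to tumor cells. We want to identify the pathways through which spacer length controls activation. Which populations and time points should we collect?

Most people would sort CD34-positive cells and sequence them before and after stimulation. However, that could amount to comparing cells with and without a receptor. A linked tag can stain brightly while the CAR is nearly absent, even when a closely related construct expresses well. The frequency of this failure is unknown, so test your own cells before paying for libraries.

Make lysates from roughly five million cells of each culture and matched untransduced cells. Blot equal protein under reducing conditions with an antibody to the CD3ζ cytoplasmic tail, starting at 0.2 µg/mL. Identify each CAR as an added band above the 16 kDa native chain, and calculate CAR ÷ loading control ÷ CD34-positive fraction from unsaturated images.

Should the short version be scarce despite normal native CD3ζ, postpone the RNA-seq. Verify its plasmid sequence and express it without the tag cassette. If protein and activity return, move both spacers into that format and reassess whether any difference remains.

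If amounts are similar, collect donor-paired resting and stimulated CD34-positive cells, for example at six hours. Keep poor surface delivery among your explanations, since lysates cannot exclude it.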